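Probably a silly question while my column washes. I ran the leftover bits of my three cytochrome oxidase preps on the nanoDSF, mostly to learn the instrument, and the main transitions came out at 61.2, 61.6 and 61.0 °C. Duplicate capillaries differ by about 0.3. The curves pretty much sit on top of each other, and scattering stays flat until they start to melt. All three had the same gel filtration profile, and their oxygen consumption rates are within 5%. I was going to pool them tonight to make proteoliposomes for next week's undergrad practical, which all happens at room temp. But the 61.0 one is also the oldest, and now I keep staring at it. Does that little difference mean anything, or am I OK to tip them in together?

You're fine to tip them in together. A spread of 0.6 °C across separate preps is ordinary when duplicate capillaries already differ by 0.3, and your oldest is only 0.2 from the next one. Matching gel filtration profiles and oxygen consumption within 5% are better evidence anyway, and they say all three will do the same job in the practical.

Mix them gently on ice and carry on with the reconstitution as planned.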